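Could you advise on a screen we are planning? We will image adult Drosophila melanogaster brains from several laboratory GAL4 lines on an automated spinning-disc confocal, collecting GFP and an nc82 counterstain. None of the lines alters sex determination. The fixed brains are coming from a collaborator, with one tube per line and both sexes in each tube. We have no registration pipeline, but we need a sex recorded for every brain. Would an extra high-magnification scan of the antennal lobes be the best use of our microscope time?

Spend that time covering the protocerebrum. The DA1 glomerulus is larger in males, but the protocerebral ring, arch and lateral junction carry a stronger statistical signal. They are not traditional compartments, so they are easily overlooked. An informed observer can sex raw, evenly stained nc82 stacks from laboratory stocks with essentially 100% accuracy. Nobody has compared this directly with sexing by glomeruli alone, so I cannot put a figure on the gain.

Here is my plan.

1. Image the full depth of the central brain, and make sure the nc82 signal is even. You do not need to register anything.

2. Obtain reference brains of known sex and compare slices at matching depths. The male-enlarged regions, taken together, are about 40% larger in males.

3. Learn the three leading landmarks. The ring surrounds the mushroom body peduncle. The arch crosses the dorsal protocerebrum above the central complex. The junction lies laterally, where arch and ring meet.

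4. For each call, inspect those three first, then the pars intercerebralis at the dorsal midline, which is also larger in males. Use DA1 as support. Judge the regions together, and set damaged or patchy brains aside, because the established accuracy does not cover single cues or poor preparations.

5. Since the preparation is new to you, ask for about 20 fresh flies of each sex, identified by external anatomy. Stain them identically, image them on your spinning disc, have a colleague code the stacks, and score them blind. This tells you only whether the method works in your hands.

6. If you make more than the odd error, have your collaborator keep the sexes separate and labelled while you check landmarks, damage and staining. If all or nearly all calls are correct, run the screen and record each brain's sex from its nc82 channel.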